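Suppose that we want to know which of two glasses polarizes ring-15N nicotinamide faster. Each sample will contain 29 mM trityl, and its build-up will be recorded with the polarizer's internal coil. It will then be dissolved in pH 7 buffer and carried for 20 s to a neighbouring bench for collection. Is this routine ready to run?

An exposed ring nitrogen will cross a weak field in neutral solution. Such nuclei can lose their polarization within seconds, possibly through proton exchange, and these samples may well arrive with almost none. To mislead us, however, the loss must precede the measurement. Here both build-up curves are complete while the samples are still frozen, and nothing afterwards can change their ranking.

A liquid measurement would be different. Ring-15N nicotinamide survives transfer in ordinary water at pH 12–13 without a protective additive or magnet, and its lifetime keeps improving far above its pKa. D2O fails to rescue neutral transfer and can do worse in base. Laboratories disagree, so anyone needing liquid signal should check this locally. For the present question, keep the neutral buffer, fit the two curves and compare their time constants.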